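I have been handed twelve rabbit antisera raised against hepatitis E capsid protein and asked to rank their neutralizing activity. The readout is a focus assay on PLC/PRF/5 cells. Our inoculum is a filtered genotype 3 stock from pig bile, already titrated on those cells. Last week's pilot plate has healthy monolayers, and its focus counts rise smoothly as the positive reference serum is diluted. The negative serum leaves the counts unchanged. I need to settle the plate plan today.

The obvious plan is to mix the stock directly with serum dilutions. Would anything hide the capsid? That happens with culture supernatant, where particles carry a membrane, even when PLC/PRF/5 cells release them without ORF3. Those stocks need deoxycholate and ultrafiltration. Mine comes from bile, whose natural detergents have already removed the envelope, and the reference curve agrees. Using PLC/PRF/5 cells for the readout cannot shield the incoming virus. I will go ahead with fourfold dilutions and a fixed infectious dose, then rank the antisera by their 50% endpoints.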